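Read that a gene delivery vector can use either of two receptors, and you might assume that either will do at the usual dose. But that dose was established on cells where the better receptor dominates. Human cells with only the second admit the vector very poorly, and a modest safety margin comes nowhere near compensating.

More generally, a calibration records the strengths of whatever it was performed on. Applied to a nominal equivalent, it hides the difference between them.

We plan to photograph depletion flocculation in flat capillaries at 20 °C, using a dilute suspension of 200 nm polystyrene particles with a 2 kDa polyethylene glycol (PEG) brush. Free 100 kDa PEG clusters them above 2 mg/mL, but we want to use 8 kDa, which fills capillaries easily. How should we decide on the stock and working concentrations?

Long and short PEG are our two receptors: both can do the job, but our only number belongs to the effective one. Simple scaling from it gives 3–15 mg/mL, which is much too optimistic. We would photograph an unchanging suspension and might declare short chains inactive.

Unlike the vector's poor receptor, this weakness can be overcome at the bench with a practical dose. Brush-coated beads of this kind need 40–50 times the mass concentration when the free PEG is 2–8 kDa, giving roughly 80–100 mg/mL. Small coils may sink into the brush, but that explanation is untested and the measurements are few. Apply no further molecular-weight conversion. Start with a 300 mg/mL stock, and screen 0, 40, 60, 80, 100, 125 and 150 mg/mL. Aim the camera where sediment will collect, because short chains give fast bulk separation without distinctive cluster shapes.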